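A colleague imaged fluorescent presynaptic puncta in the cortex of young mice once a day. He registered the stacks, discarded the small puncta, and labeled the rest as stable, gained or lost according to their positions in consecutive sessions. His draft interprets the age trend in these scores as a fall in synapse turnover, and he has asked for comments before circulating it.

The trend could reflect declining mobility. Developing puncta relocate, divide and fuse over minutes, and each relocation can register as one loss and one gain, probably more often in younger animals. Discarding small puncta does not cure this, since large ones also travel. He should replace the turnover figure with net density change, 100 × (D₂ − D₁)/D₁, where D is the count per volume under fixed detection settings. Claims about individual puncta need movies at each age, with stacks taken every 30 seconds for up to half an hour.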